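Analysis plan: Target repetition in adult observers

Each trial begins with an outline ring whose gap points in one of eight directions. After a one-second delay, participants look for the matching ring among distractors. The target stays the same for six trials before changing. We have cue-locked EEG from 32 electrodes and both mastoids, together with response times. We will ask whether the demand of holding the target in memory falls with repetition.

The standard first choice is to score the late positive component (LPC) and read a decline as reduced memory load or anticipated effort. That choice can mislead when cues are object photographs, because a waning frontocentral negativity can push voltage upward in the same interval. Our cues are simple gapped rings, so we will use conventional LPC scoring.

Data will be referenced to averaged mastoids, baselined to the 200 ms before the cue, and pooled over target sides. We will display the waveform and scalp map collapsed across repetitions, then extract each participant's mean centroparietal amplitude over 475–700 ms for each presentation.

A repeated-measures ANOVA with Greenhouse–Geisser correction will test repetition. If trial counts are low, later presentations will be combined, with the first and second kept distinct. The planned contrast is the later mean minus the first presentation, where a negative value denotes a smaller LPC.

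Faster responses and declining contralateral delay activity (contralateral minus ipsilateral at PO7/8 and P7/8, 300–1000 ms, for lateral cues) would corroborate a reduction in memory demand.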